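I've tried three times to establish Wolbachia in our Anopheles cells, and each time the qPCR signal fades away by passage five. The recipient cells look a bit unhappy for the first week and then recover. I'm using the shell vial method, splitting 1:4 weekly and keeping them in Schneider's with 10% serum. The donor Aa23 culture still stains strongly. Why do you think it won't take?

My best bet is that too few Wolbachia establish, and weekly 1:4 splits dilute them faster than they grow. Anopheles cells are difficult hosts, and much of your early signal could be leftover inoculum.

1. To counter dilution, use freshly released bacteria from five to ten times more donor cells, and reinfect two or three times. Hold for 10 to 14 days with half medium changes, then split 1:2. Try 20% serum.
2. The recipients may clear the infection, or infected cells may die and be overgrown, which would fit that unhappy week. Keep several independent wells across a range of doses and expand those that stain best.
3. Extraction may damage the bacteria even with a healthy donor. Lyse gently, filter at 5 µm, and inoculate immediately.

To distinguish these, put the same preparation onto cured Aa23 or C6/36 cells. At each passage, measure Wolbachia per host gene copy and check by FISH or staining. Failure in both lines points to the preparation. A roughly fourfold drop per passage only in Anopheles suggests dilution with little replication, while a steeper fall suggests clearance or cell death.

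If only the Aedes cells take it again, try Sua5B, which has supported wAlbB, or request an infected culture. Meanwhile, early passages may serve for short experiments.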